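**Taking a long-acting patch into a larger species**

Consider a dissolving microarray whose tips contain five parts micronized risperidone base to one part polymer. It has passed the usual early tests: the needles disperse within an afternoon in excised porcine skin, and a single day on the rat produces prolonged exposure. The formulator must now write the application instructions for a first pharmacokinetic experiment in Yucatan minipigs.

The removal time should be established in the living minipig. Tips composed largely of poorly soluble drug can remain attached there for days, probably for lack of water, so borrowing the rat schedule may withdraw almost the entire dose. Compare 24 hours, 48 hours and a longer period, recording tip appearance, residual drug and plasma concentrations after removal. Specify the shortest tolerated period at which tips have disappeared, residue no longer declines and exposure persists. Because supporting data are few, each formulation needs its own check.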